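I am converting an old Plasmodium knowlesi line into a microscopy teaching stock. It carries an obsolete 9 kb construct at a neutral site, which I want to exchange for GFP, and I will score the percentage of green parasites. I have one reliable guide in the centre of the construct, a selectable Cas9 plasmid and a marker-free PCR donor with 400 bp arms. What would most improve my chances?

Extend both arms to at least 800 bp before considering another guide. With each arm about 4.5 kb from the cut, that should take you from a small green minority to roughly half. A single cut can suffice, probably because Plasmodium lacks canonical end joining, so cut parasites mostly either take up the edit or die. The estimate has not been established across loci, so count green parasites once the culture recovers in two to three weeks. If about half are green, genotype 8 to 12 clones.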